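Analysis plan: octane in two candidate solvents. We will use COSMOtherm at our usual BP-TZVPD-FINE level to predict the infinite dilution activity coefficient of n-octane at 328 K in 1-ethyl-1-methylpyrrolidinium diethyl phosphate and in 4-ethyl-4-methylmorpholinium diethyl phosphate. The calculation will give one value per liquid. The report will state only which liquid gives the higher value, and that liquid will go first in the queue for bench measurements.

These predictions arise from computed molecular surface charges passed through an interaction model. In these liquids, FINE overestimates octane's coefficient roughly tenfold, while the cheapest level, BP-SVP-AM1, comes closest but runs low. Results differ between labs, so anyone needing absolute values should check the levels against measurements. Our report, however, needs only the order of the two liquids, which FINE gets right as dependably as the cheaper levels. We will therefore run FINE with identical settings for both and send the liquid with the higher value to the bench first.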